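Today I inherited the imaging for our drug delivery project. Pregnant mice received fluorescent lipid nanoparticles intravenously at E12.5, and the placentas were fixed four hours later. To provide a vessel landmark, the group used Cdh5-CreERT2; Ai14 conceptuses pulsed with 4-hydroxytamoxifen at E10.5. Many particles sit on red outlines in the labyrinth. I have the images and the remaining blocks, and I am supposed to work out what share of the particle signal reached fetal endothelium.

I need to know what those outlines are before I measure overlap. With this pulse, the first cells a particle meets from maternal blood can already be red: sinusoidal trophoblast giant cells and syncytiotrophoblast I. Next comes unlabeled syncytiotrophoblast II, and only then red fetal endothelium. A particle touching tdTomato may have crossed nothing at all.

I will confirm the dosing date in the records. An E7.5 pulse would leave most labyrinth endothelium dark and label most fetal macrophages, which would change my reading. The parent that carried Cre is irrelevant here, since trophoblast comes from the conceptus.

The main job is new staining. I need tdTomato, MCT1 for layer I, and MCT4 for layer II, in colors compatible with the particles. MCT4 alone would show a reporter-free layer and tempt me to declare all trophoblast negative. Neighboring sections get CD34 with tdTomato. On the confocal, red on the maternal side of MCT4 should coincide with MCT1 or large-nucleated giant cells.

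Then I will draw compartments from the markers. My answer will be background-corrected particle signal in CD34-positive vessel lining divided by total labyrinth particle signal in the same fields. Where the layers are too close to separate, I will record the location as unresolved.

I also want each compartment's labeling fraction, meaning red, marker-positive cells over all marker-positive cells, with area used for syncytia. Round red cells need their own category, since roughly 70% of blood progenitors should be labeled. To call one a progenitor, I need c-Kit, nuclear RUNX, and a location inside a fetal vessel, because giant cells are strongly c-Kit-positive too.

I will exclude the decidua, where labeled invasive trophoblast surrounds maternal vessels. Support for this whole pattern is slim, and I cannot assume every stretch of layer I is red, so I will verify it in each block.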